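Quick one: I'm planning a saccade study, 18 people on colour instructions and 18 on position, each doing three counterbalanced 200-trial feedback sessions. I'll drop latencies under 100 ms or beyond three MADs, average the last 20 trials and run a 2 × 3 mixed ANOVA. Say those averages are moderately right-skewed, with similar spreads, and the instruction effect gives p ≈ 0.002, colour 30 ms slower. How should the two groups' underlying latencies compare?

The feature worth a moment's thought is the right skew, since ANOVA assumes roughly normal errors. For it to mislead you here, you would need something like a few extreme participants driving one group's mean, or strong skew combined with unequal group sizes and spreads. You have moderate skew, similar spreads and 18 people in each group, which is a setting where the F test holds up well. When both groups are skewed in the same way, the asymmetry largely cancels in the difference between their means.

The instruction effect also compares each person's average across three sessions, so it rests on up to 60 trials per participant. Sphericity concerns only the session effect and interaction, and has no bearing on this comparison. Trimming at three MADs will shave a little from the slow tail, but the same rule applies to both groups and is very unlikely to manufacture a 30 ms gap. Any small inaccuracy in the p value would leave 0.002 well short of 0.05.

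Working backwards, that p value with 34 degrees of freedom corresponds to t of about 3.35, or F of about 11. The standard error of the difference is therefore about 9 ms, giving a 95% confidence interval of roughly 12 to 48 ms. The implied standard deviation between participants is about 27 ms, so the effect is around 1.1 standard deviations. That is a large difference, although individuals from the two groups will still overlap.

You can take the result at face value. Underlying mean latency at the end of the sessions should be longer with colour instructions than with position instructions, by about 30 ms, and you can report that with its interval from the ANOVA as planned.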